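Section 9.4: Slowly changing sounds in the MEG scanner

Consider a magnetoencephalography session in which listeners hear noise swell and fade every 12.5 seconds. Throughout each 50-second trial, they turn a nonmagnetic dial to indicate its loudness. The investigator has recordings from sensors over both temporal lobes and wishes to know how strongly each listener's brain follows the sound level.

With fast stimulation and no synchronized movement, one would reasonably add the fundamental and its harmonics. Here, working the dial can itself create harmonics while leaving the fundamental nearly unchanged. The default measure is therefore 0.08 Hz alone. Support for this rule is thin and comes from EEG, so record identical trials without the dial and compare conditions at every frequency. A harmonic counts only if it survives in those trials, which also supply its estimate.

Keep the high-pass cutoff below 0.02 Hz. Each swell may evoke a transient, which must be removed in both conditions. Compute s0 − s1 + s2, where s0 is the trial, s1 is its 0.5-second moving mean, and s2 is s1 after a 2-second median filter and a Gaussian 1 second wide at half maximum.

At predefined sensors, obtain the trial-averaged log power L and calculate L(0.08) − [L(0.06) + L(0.10)]/2. Require positive scores across listeners and above-chance phase coherence across trials. Cleaned auditory data may show no reliable fundamental. That is then the finding, however prominent the harmonics remain.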